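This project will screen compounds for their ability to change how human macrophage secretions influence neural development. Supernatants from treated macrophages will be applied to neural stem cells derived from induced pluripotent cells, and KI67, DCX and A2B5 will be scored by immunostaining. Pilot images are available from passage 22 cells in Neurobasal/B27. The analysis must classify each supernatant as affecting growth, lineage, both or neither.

Classifying directly under the pilot conditions could wrongly label lineage-active supernatants as affecting growth alone. With monocyte-conditioned medium, Neurobasal/B27 can leave DCX and A2B5 flat even as KI67 declines, and prolonged passaging can abolish the glial response. Support for this is limited to one embryonic line, so we will qualify our own system first.

Recipient cells below passage 10 will be plated in parallel in KnockOut DMEM/F-12 and Neurobasal, each with 2% B27. A single macrophage supernatant batch will be applied at 5%, 12.5% and 25% for eight days. Controls will comprise dose-matched medium incubated without cells and an established differentiation inducer.

Each marker will be modelled as percent positive ~ conditioning × basal medium × dose + (1 | experiment). We will examine the interactions, since similar average staining can conceal unequal responsiveness.

Screening will default to low-passage cells in KnockOut DMEM/F-12 with B27, provided the inducer works and replicates agree. The label "growth only" will require flat lineage markers across bases that respond to the inducer.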